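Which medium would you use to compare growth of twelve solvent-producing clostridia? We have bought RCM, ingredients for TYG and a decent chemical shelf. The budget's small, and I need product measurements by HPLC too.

Use TYG, with extra glucose, buffer and minerals so that it resembles the standard solvent medium TYA. Keep the RCM for reviving strains: its 5 g/L glucose is too little for good solvent production, and the agar in many formulations interferes with OD and filtration.

1. Per litre, use 50 g glucose, 6 g tryptone, 2 g yeast extract, 3 g ammonium acetate, 0.5 g KH2PO4, 0.3 g magnesium sulfate heptahydrate, 10 mg ferrous sulfate heptahydrate and 0.5 g cysteine hydrochloride. Adjust to pH 6.5 and autoclave the glucose separately. Don't skip the iron, as tryptone and yeast extract alone may supply too little for full growth.
2. Preculture in the same medium, keeping transfers few because strains can lose solvent production.
3. Inoculate triplicate 50 mL anaerobic cultures at OD600 0.05 and incubate at 35 °C, assuming all are mesophiles. Leave generous headspace and vent safely, as they make a lot of gas.
4. Read OD every two hours during exponential growth, diluting as needed, and follow pH.
5. Freeze filtered supernatants daily, but analyse only the starting medium and the 96 hour endpoints first, about 40 samples. Account for the added acetate, and check that acetone, ethanol and butyrate resolve.

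Pilot one bottle per strain. If some acidify and stop without making solvents, add 100 mM MES for all strains, or the cheaper 5 g/L calcium carbonate, which spoils direct OD readings. Defined P2 medium is better for carbon balances, though some strains may grow poorly in it.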